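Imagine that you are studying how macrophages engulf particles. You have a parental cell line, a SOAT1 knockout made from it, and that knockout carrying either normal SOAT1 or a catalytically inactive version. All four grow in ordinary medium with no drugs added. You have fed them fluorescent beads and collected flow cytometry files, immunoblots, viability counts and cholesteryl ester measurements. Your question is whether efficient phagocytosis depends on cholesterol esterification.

Whenever someone links esterification to a membrane process, ask how they stopped the enzyme. If they used avasimibe, there is more work to do. In activated human CD4+ T cells, that compound also suppresses glucosylceramide synthase, so the phenotype might come from altered sphingolipids. The evidence is still slim, and you would check your own cells by comparing the plasma membrane ratio of hexosylceramide to ceramide with vehicle, testing pactimibe and eliglustat side by side, and assaying the synthase.

Now look at our macrophages. Nobody gave them a drug. That particular problem comes from the compound, and we removed the enzyme genetically. We can leave those extra experiments aside and do a standard knockout and rescue analysis.

Start with the blots. SOAT1 should be missing from the knockout, and the two restored proteins should be present in similar amounts. Otherwise, a failed rescue might just mean poor expression.

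Next, look at the esters. They should fall in the knockout, recover with the normal enzyme and stay low with the inactive one. Check viability too, because dying macrophages make poor eaters.

Then turn to the cytometry. Gate on live single cells and find the fraction carrying beads. Subtract the fraction in a matching sample kept on ice, where beads stick but are not engulfed. Compare each line with the parental cells from the same day, and treat independent experiments as your replicates.

Finally, read the pattern. If uptake falls in the knockout and only the active enzyme restores it, conclude that esterification by SOAT1 supports phagocytosis in this line. If both versions restore it, the protein probably matters for a reason other than catalysis. If neither does, suspect a peculiarity of the clone. The four lines you already have are the right ones to answer your question.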